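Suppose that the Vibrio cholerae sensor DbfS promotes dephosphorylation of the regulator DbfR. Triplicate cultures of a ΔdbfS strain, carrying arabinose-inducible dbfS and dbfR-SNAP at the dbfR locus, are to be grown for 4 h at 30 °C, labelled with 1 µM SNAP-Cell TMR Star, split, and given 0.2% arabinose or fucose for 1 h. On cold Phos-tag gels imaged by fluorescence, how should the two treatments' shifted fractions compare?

Phos-tag is most forgiving with stable serine, threonine and tyrosine phosphates, whereas DbfR carries a phosphoaspartate that hydrolyses readily on heating. Losing most of it would erase the contrast, but cold gels preserve this linkage well enough, provided you also lyse quickly in the cold and do not boil the samples.

SNAP-Cell labelling was designed for mammalian cells and assumes that dye reaches the cytoplasm. Your outer membrane and efflux pumps may reduce labelling, but you need only a visible band. Dye is added before the split, and the ratio is taken within each lane, so partial labelling should mainly cost brightness. Phosphate also turns over on already labelled protein, so that pool can respond to newly made DbfS.

The tag could obstruct DbfR, but it would have to nearly abolish phosphorylation or contact with DbfS to remove the difference. SNAP folds independently, and response regulators often tolerate fusions, so this is unlikely. Both halves also carry the same fusion.

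Expect a smaller shifted fraction with arabinose. Fucose does not induce the promoter, so those cells should retain a prominent slow, phosphorylated band. An hour of arabinose should supply enough DbfS to move much of that signal into the faster, unphosphorylated band.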